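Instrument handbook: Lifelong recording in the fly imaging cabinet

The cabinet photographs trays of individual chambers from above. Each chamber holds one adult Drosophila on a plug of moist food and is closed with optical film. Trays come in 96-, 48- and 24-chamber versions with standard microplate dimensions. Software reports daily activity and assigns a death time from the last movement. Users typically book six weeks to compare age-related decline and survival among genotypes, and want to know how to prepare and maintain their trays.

Most users first choose the biggest chambers and reload weekly, hoping to keep the food moist and the recording unbroken. However, excess water appears to be the greater threat under film. It condenses into drops that can trap flies, and the software scores these accidents like any other death. Susceptible genotypes then seem to age quickly. Bigger chambers offer no rescue and may be worse for old flies.

1. **Swap in fresh trays three times a week, 2–3 days apart.** This matters most, because it limits how long water can accumulate. Book fewer trays if you cannot keep up.

2. **Select the 96-chamber tray and add about 170 µL of food to each chamber.** Wait for it to cool and for its surface to dry before covering it, so that you do not seal in steam.

3. **Slit a cross over every chamber and transfer by aspirator.** The flies then need no anesthetic. Retain their coordinates so that the recordings can be joined.

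4. **Leave the cabinet fans on and balance the lamps.** Uneven illumination creates warm and cool patches, which could promote condensation.

5. **Inspect each outgoing tray.** Record visible drops and any dead flies that are wet or stuck, since an activity trace does not reveal the cause of death.

6. **Sort deaths by days since the last swap.** Divide each day's deaths by the flies that began that day alive. Suspect the chambers if this rate repeatedly builds and then falls after swaps, or if genotype gaps close with more frequent swapping.

7. **Validate any longer interval over the full six weeks.** A brief test misses old flies. Run replicate weekly and 2–3 day trays alongside vials for each genotype and sex, and adopt the most vulnerable group's schedule throughout.

Support for this procedure is limited to males of a few strains, and condensation is the likely rather than the proven cause. Use the vials to judge whether lifespan in the cabinet still falls short.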